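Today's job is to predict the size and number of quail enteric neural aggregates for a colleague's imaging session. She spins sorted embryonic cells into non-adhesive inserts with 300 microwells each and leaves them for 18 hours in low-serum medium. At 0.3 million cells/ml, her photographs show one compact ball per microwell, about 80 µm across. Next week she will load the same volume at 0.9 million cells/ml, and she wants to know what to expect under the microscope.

These aggregates arise because centrifugation drives cells into separate pockets, where each pile compacts into a ball. The insert sets the number of balls, and the cells delivered to each pocket set their size.

I would be wary if these cells were rotating freely in suspension. There, raising density this far tends to give smaller aggregates in disproportionately large numbers, possibly because many clusters start together, use up the free cells and then fuse poorly. Her cells, however, are spun into microwells. Everything in a pocket is in contact from the outset, so ordinary volume scaling is the right approach.

First, I will calculate cells per microwell as concentration times loaded volume, divided by 300. With the volume unchanged, each pocket receives three times its former load.

Second, I will keep the expected count at about 300 per insert, since the pockets are already all occupied.

Third, I will scale diameter by the cube root of the load. These cells hardly divide overnight, so with similar packing and incorporation, the new diameter is 80 × 3^(1/3), or about 115 µm.

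Fourth, I will check the insert's dimensions to confirm that each pocket can hold the larger pile without spilling into its neighbours.

Fifth, I will ask her to count the cells once they have recovered from sorting, mix them evenly before spinning, and keep the spin and incubation as before.

Finally, I will reuse her imaging positions, because the spacing of the aggregates will not change. Her present objective will resolve the larger balls, although she may need to refocus. Measuring about 50 from across the insert will give the mean diameter and show whether loading was even.

I will tell her to expect about 300 aggregates of roughly 115 µm and to book her usual amount of microscope time.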